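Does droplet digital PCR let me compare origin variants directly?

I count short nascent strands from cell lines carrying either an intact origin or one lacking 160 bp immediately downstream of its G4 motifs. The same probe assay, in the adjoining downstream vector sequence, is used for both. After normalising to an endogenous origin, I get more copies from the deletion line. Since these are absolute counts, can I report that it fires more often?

Not yet. Droplets accurately count strands covering your target, but that target is now 160 bp nearer the motifs. Nascent strand coverage is peaked, so this alone might roughly double the count. For the deletion line, move the assay 160 bp further into the vector. Both midpoints should then lie equally far from the last required G4's 3′ end, within about 20 bp. Calibrate both assays on genomic DNA and compare again. The size of this effect is poorly established, so run both assays on both lines and plot counts against distance.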